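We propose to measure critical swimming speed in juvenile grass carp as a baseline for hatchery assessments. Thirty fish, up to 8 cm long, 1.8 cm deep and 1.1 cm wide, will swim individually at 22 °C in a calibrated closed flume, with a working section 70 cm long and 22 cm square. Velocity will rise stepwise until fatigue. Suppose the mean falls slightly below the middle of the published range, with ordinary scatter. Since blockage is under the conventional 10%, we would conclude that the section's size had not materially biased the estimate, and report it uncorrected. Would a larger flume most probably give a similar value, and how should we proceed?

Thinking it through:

The usual expectation is that a flume this roomy gives an unbiased value. The section has an area of 484 square centimetres, and even a rectangular outline of the largest fish covers only about 2, so blockage is around 0.4%. The resulting acceleration of water is negligible. Wall interference with the tail should also be small in a channel twenty body widths across, and sheltering in slow corners can be watched for as usual.

Suppose a larger flume nevertheless gave a clearly higher speed. The most plausible cause would be length, which the blockage rule does not address. Near fatigue, many fish, including cyprinids, switch from steady swimming to bursting forward and coasting back. A short section curtails this gait and brings the fish against the rear screen, ending the test before its capacity is spent. Critical speed therefore depends partly on room to manoeuvre.

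Here the section is nearly nine body lengths long for the largest fish, leaving 62 cm of free travel. A burst gaining half a metre per second on the current for a third of a second would advance the fish about 17 cm, so ordinary bursts and coasts fit comfortably. A raceway several metres long could still allow extended sequences of advances and retreats, and so postpone fatigue, but strong restriction seems less likely than in a chamber of three or four body lengths. Agreement with the published range says little either way, since those values mix apparatus, fish sizes and protocols, and a slightly low mean is no evidence of bias.

On balance, a larger conventional flume would probably give a similar value, although this is less certain for a very long raceway. Go ahead and report the speeds uncorrected, stating the section dimensions and step protocol and keeping both fixed in later hatchery assessments.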